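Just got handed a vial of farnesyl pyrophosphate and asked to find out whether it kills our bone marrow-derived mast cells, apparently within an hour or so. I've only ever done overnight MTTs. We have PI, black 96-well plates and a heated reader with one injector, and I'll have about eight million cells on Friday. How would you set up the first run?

I'd run a one-hour PI time course at five FPP doses, added by hand, since priming the injector would waste much of your vial. PI fluoresces as it enters damaged cells, so you simply leave it in and keep reading.

Check the vial first. FPP often comes at 1 mg/mL in methanol/aqueous ammonia, which is too much solvent at these doses. Evaporate about 120 µg under nitrogen and redissolve it on the day in 200 µL of 0.9% saline, since calcium can precipitate it. Make twofold dilutions in saline from this 5× stock for final doses of 120, 60, 30, 15 and 7.5 µg/mL (60 is about 140 µM). Dry solvent alone for the vehicle control.

On Friday, check that the cells are at least 90% viable. Wash them into HEPES-buffered Tyrode's with calcium and glucose, without serum or BSA, since albumin can bind FPP and killing needs extracellular calcium. Plate 100,000 cells in 80 µL, with PI at 5 µg/mL final. Run triplicates of each dose, vehicle, untreated cells, 0.1% Triton X-100 for maximum signal, and cell-free blanks. That takes 2.4 million cells, leaving plenty for a repeat.

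Spin the plate at 200 × g for a minute so settling doesn't cause drift, then warm it for 10 minutes at 37 °C. Use about 535 nm excitation and 617 nm emission, reading from below if the bottoms are clear, and fix the gain so a spare lysed well reads about 80% of maximum. Record a five-minute baseline, gently add 20 µL of treatment by multichannel, avoiding bubbles, and read every two minutes.

Estimate percent death as 100 × (sample minus vehicle)/(Triton minus vehicle). Look for a dose-dependent rise, and confirm it with trypan blue. If Triton gives little signal, check the settings or double the cells. If only Triton responds, read for another two hours. If death is mostly over by the first read, use the injector next time.

If killing is weak or absent, or you see precipitate under the microscope, repeat with calcium added last. Wash spare cells into calcium-free saline with PI, give them FPP or vehicle for 10 minutes, then inject CaCl₂ to 2 mM and read. This may work at lower doses, but won't reflect potency in tissue, where calcium is always present.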